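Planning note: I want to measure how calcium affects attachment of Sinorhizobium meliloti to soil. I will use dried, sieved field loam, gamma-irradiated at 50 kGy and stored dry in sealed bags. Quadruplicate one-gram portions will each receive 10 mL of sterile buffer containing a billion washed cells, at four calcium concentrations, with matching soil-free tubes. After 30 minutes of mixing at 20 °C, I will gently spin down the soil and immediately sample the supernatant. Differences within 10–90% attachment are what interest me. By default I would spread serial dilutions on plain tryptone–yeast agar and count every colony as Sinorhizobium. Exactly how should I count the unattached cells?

Each tube starts with 10⁸ cells per mL, so 10–90% attachment leaves between 9 × 10⁷ and 10⁷ per mL in suspension. The first concern is whether the soil adds colonies that would be mistaken for Sinorhizobium. A dose of 50 kGy leaves few if any survivors, and dry, sealed storage prevents regrowth. Even at 90% attachment, the gram of soil would have to release a million culturable organisms to inflate the count by 1%. Selective agar would therefore gain nothing.

During mixing, cells could multiply on nutrients released by irradiation, but 30 minutes at 20 °C is a small fraction of a generation. Substantial killing is also unlikely in such a brief exposure to buffered loam. Cells could stick to the tube or clump as calcium rises, but the matching soil-free tubes account for those losses at each concentration.

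The gentle spin removes few free bacteria, and the controls undergo it too. Some cells bound to fine clay may stay suspended, and calcium can help that clay settle, so attachment here means removal with the sedimenting soil. That is the usual scope of this assay, whichever agar is used. Immediate sampling leaves little time for detachment, and serial dilution reduces carried-over calcium and soil solutes to negligible levels before plating.

On the plate, 100 µL of a 10⁻⁵ dilution should give about 100 colonies for controls and 10–90 for soil samples. The 10⁻⁴ dilution covers the high-attachment end, giving about 100 colonies at 90%. Counting noise will matter most near 10% attachment, where four replicates will resolve only fairly large differences.

The risk of counting soil organisms as Sinorhizobium is negligible, and the default method can go ahead. Spread 100 µL of the 10⁻⁴ and 10⁻⁵ dilutions on plain tryptone–yeast agar, incubate at 28–30 °C for about three days, and count every colony on plates bearing roughly 30–300. Attachment is one minus the ratio of the soil supernatant titre to the soil-free titre at the same calcium concentration.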